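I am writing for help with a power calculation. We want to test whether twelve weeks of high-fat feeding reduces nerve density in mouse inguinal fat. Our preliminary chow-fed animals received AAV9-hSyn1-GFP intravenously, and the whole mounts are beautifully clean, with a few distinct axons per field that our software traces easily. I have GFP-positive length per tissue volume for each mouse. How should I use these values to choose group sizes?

Do not base the calculation on those values yet. Clean fields with few axons are what you would expect if hSyn1 had missed most of the network. With systemic AAV9 it can leave out this depot's tyrosine hydroxylase (TH) and CGRP fibres, although most local nerves make synapsin. You would be sizing a study around a biased remnant, which anti-GFP staining cannot repair.

First, stain spare tissue for GFP, TH and CGRP, and calculate reporter-positive length divided by total stained length for each class. Do this in bundles, beside vessels and in parenchyma. Findings from different groups are mixed, so your own tissue should settle the matter.

If coverage is poor, pilot AAV9-EF1α-GFP at 1e12 vector genomes retro-orbitally, collecting after four weeks alongside saline controls. EF1α reaches both classes and produces less adipocyte signal than CAG. Keep the counterstains, measure away from labelled cells, and verify coverage on both diets so that altered transduction cannot masquerade as nerve loss.

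Then estimate between-mouse variance from the validated measurements, allowing for adipocyte enlargement, and calculate your group sizes.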